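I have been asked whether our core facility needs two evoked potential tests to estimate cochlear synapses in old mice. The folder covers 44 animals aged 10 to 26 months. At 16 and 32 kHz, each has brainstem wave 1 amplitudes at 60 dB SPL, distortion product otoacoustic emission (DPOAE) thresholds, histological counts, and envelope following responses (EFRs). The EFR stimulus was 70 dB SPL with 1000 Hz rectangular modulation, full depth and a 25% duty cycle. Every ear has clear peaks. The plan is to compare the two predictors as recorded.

Before ranking these tests, I want to know that the contest is fair. With broad loss from aging, it becomes lopsided when wave 1 is taken only at 80 dB SPL. That level predicts counts less well than 60, so the EFR can win merely because of how the brainstem response was collected. Here wave 1 was recorded at 60, and it is measurable throughout. The concern does not apply, and I can run the comparison as planned.

1. I will pair each recording with the synapses per inner hair cell at the corresponding cochlear frequency.

2. I will use wave 1 amplitude as it stands. For the EFR, I will add the amplitudes at 1000, 2000, 3000, 4000 and 5000 Hz and take 20 log10 of the sum, without normalizing to the noise floor.

3. For each test, I will fit synapses = b0 + b1 × response + b2 × DPOAE threshold. The last term matters little for wave 1, but it helps the EFR, and I already have the values. I will also fit a model containing both responses.

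4. I will estimate root-mean-square error with repeated ten-fold cross-validation. All rows from a mouse will stay in one fold, and every model will get the same splits.

5. I will require each candidate to outperform an intercept alone and DPOAE threshold alone. Then I will plot residuals against threshold and frequency, and against exposure history if any is logged.

6. I will take the ranking at face value, allowing for its uncertainty. I expect the tests to be close, with little gained by combining them. If so, I will recommend keeping whichever is easier for the facility to run.

My report will cover prediction in this colony. Hair cell function and synapses decline together, so a smaller error would not show that either test is more specific to synapses.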